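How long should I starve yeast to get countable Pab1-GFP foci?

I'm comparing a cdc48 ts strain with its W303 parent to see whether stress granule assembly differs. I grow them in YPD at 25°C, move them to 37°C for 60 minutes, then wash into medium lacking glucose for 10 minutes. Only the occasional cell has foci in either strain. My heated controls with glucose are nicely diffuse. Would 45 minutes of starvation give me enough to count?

Keep the starvation at 10 minutes and shorten the 60-minute incubation. That much time at 37°C can inhibit granule formation, and with the parent suppressed you have little room to see a defect. Your diffuse controls only show that heat doesn't produce foci. They can't tell you whether it prevents them. By 45 minutes, granules may already be disappearing.

Pellet mid-log cells, resuspend them in YPD prewarmed to 37°C, and wait 10 minutes. Wash into equally warm medium with or without glucose, wait another 10, and image straight away. Run both strains at 25°C too.

How quickly the inhibition sets in is poorly known, so try the parent with 0, 10, 20, 30 and 60 minutes of preheating. Subtract the fed percentage with foci from the starved percentage, and use a time that preserves roughly the unheated value. If even 10 minutes hurts, go shorter or cooler.

You have a phenotype if warming reduces that value much more in cdc48 than in W303. If it doesn't, try an hour at 33°C, and confirm inactivation before ruling Cdc48 out.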